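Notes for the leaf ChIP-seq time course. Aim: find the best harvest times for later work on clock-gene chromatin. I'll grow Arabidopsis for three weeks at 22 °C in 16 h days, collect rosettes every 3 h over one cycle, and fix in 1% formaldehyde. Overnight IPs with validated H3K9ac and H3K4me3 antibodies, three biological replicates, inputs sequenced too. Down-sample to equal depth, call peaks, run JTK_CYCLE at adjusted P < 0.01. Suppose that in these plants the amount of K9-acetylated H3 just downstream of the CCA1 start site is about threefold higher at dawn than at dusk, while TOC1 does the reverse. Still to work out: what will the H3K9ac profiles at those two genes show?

I first want to check whether sequencing to equal depth could erase the difference. ChIP-seq measures each region's share of the recovered DNA, so a threefold change in acetylation across the whole genome would largely disappear. But CCA1 and TOC1 are tiny contributors among thousands of acetylated genes, which peak at different times or barely cycle. I would expect the total to move much less than threefold. Also, a global shift that flattened one of these genes would exaggerate the other, because they move in opposite directions.

Next I wonder about timing. Formaldehyde gets into leaves within minutes under the usual vacuum infiltration, which is quick against a daily cycle. Sampling every 3 h from dawn misses dusk at hour 16, but hours 15 and 18 bracket it, and I would lose little of a broad oscillation. Eight time points limit how finely I can place the maximum, and an adjusted P below 0.01 may exclude weaker rhythms elsewhere. Still, a threefold swing at well-covered peaks across 24 samples has a good chance of passing, and the profiles themselves do not depend on that threshold.

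I therefore expect both genes to show H3K9ac enrichment over the first few nucleosomes downstream of the start site, rising and falling in roughly opposite phase. CCA1 should be highest around dawn and about threefold lower near dusk, while TOC1 should be low at dawn and highest in the evening, probably in the hour 12 or 15 sample. Background may compress the measured ratios slightly, and the peaks may well be called at every time point, so I would compare read counts in fixed windows. For later work, I would harvest at dawn and around hour 15, adjusting to the observed maxima.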